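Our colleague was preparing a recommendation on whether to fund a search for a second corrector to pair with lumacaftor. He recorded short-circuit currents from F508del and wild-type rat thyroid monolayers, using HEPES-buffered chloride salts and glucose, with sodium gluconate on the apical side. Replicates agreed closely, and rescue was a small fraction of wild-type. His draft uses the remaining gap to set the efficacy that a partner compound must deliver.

That gap is probably overstated, because his baths lacked phosphate. In these cells, the omission can hide about three-quarters of lumacaftor-rescued current while sparing wild-type current. Close replicates simply share the same bias.

Before setting a target, he should repeat the recordings with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on each side, cutting KCl to offset 4.9 mM potassium. Calcium should come from its own stock, and the final solution should be clear and at pH 7.4 at 37°C. His apical sodium gluconate should stay, since phosphate needs sodium there to have its effect.

He can then recalculate rescue as 100 × corrected/wild-type, using CFTRinh-172-sensitive currents from identical baths and showing vehicle alongside. Quadrupling the old numbers would be unsafe, as support for the effect is still limited and its size may depend on the protocol. Parallel inserts without phosphate, matched for potassium, chloride and pH, will show how much of the gap came from the buffer. The funding case should rest on what remains.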